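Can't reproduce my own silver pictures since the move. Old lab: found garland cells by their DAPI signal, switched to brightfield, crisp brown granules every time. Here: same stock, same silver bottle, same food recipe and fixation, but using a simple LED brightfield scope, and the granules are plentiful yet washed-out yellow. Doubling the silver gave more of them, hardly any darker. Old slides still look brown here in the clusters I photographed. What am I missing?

You're almost certainly missing the DAPI step. Silver inclusions in fixed garland cells can be only yellowish until UV turns them permanently brown, probably by reducing silver compounds to metal, so you were developing each cluster as you found it. A white LED gives essentially no UV. That explains why extra silver adds granules without darkening them, and the old brown clusters argue against the new optics being responsible.

The quickest check is to look on the old slides for clusters you never viewed under fluorescence, which should be paler. Then photograph a new yellow cluster, expose it through a DAPI filter on a fluorescence microscope, and rephotograph it with identical brightfield settings after a total of 5, 10, 20 and 40 seconds. About 10 seconds with a 100 W mercury lamp and a 40x objective is a good starting point, but lamps differ, so use the shortest time beyond which the granules stop darkening.

Make that a timed step before photography. Find the cells in brightfield, then give every cluster the same exposure, objective and intensity, even those that look empty. A 365 nm lamp at a fixed distance may also do, but will need longer, so test it first. Include a no-silver control with the same UV, return to your original silver dose and keep slides dark otherwise. Be cautious about comparing intensities in the old pictures, because their UV exposure will have varied, and even with equal UV, darkness may not be proportional to silver content.

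If UV does nothing, try a light microscopy silver enhancement kit on freshly fixed tissue, rinsing well in distilled water first and developing the controls alongside.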